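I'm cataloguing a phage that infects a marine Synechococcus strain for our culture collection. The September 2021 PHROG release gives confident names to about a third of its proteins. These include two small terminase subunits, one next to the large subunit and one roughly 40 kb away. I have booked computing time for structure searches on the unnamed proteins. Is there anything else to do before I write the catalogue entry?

Add the named proteins to that search, especially the distant small terminase. A confident match inherits any mistake in its family's name. For instance, phrog_800 carries that same label, yet in Kuttervirus it duplicates the role, lies far away among nucleotide metabolism genes and matches deoxynucleoside kinase structures, making it a putative kinase.

Check whether your distant copy has a structural match over most of its length, then whether nearby genes fit that function. If both hold, replace the label and record why. Distance alone is insufficient, because phage genomes are mosaic.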